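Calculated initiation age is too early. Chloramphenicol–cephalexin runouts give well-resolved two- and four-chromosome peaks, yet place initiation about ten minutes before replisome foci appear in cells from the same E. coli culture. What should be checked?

Check the age calculation and the drug first. Chloramphenicol stops translation almost at once, but cells already close to initiating can still fire, probably helped by transcription near the origin, which rifampicin blocks. This inflates the four-chromosome peak and makes initiation look early. The extra rounds also finish, so peaks stay sharp and longer incubation won't help.

- Initiation after drug addition is my best bet, though the difference between the drugs may not hold in every strain or medium. Split one culture between chloramphenicol at about 200 µg/mL and rifampicin at 150 and 300 µg/mL, all with cephalexin. A larger two-chromosome peak with rifampicin supports this explanation, and I would then switch drugs. Meanwhile, treat your counts as an upper bound on origins at drug addition, and the calculated age as a lower bound.
- The calculation must allow for the excess of young cells. Initiation age is −τ × log2(1 − F/2), where τ is the doubling time and F is the two-chromosome fraction. Measure τ in that flask.
- Imaging may report initiation late because new foci are faint, frames are far apart or cells slow down on the pad. Image every two to three minutes at the culture temperature, confirm the growth rate, and define birth consistently.
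- Doublets of two-chromosome cells count as fours. Check pulse width and look at the stained sample. Cephalexin can also hold together nearly divided cells that your image analysis calls two newborns.

Recalculate first, then run the split culture. If the gap persists, measure origins per cell without drugs, for example with a fluorescent origin tag, remembering that sister cohesion delays visible duplication.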